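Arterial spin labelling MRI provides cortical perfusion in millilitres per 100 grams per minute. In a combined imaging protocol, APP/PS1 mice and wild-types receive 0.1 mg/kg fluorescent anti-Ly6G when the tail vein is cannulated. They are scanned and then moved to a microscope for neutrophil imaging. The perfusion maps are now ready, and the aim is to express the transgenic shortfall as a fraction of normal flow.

Write untreated flow as F for transgenics and G for wild-types. The quantity sought is D = 1 − F/G.

The scanner, however, sees animals that already carry antibody. Without depleting neutrophils, anti-Ly6G can increase flow, probably by freeing adherent cells from capillaries. Calling the fractional increases a and w, the maps yield

d = 1 − F(1 + a)/[G(1 + w)].

Solving for F/G gives

D = 1 − (1 − d)(1 + w)/(1 + a).

Thus d equals D only when the responses match, which matching doses cannot guarantee. Amyloid mice have many more stalls to relieve, so a can be appreciable while w stays near zero. As a purely arithmetical example, d = 0.12, a = 0.10 and w = 0 imply D = 0.20. Scanning more animals would leave that bias intact.

Scanning before injection gives D directly. For existing maps, obtain a and w from age-matched mice scanned before and after dosing, at the original delay and with vehicle controls, then propagate the errors. This check matters because low-dose evidence is scant and not all laboratories see an effect. Without it, report d as a post-antibody value that is probably too small.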